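Silencing a fly's neurons with a toxin is meant to reveal which behaviours need them. The usual control, an inactive toxin, can itself weaken attraction to pheromone, possibly through indirect toxicity, so the total deficit looks too small.

Fluorescent tension sensors have a similar problem. A control lacking one anchor should feel no pull, yet can report more tension than the intact sensor, possibly because its shape changes. Both controls were altered to do nothing, and both mimic the effect.

Exercise.

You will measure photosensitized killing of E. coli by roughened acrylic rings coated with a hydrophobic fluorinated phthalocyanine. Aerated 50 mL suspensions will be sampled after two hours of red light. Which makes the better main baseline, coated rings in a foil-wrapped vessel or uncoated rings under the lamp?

Solution. One option changes the material that cells touch. Removing a component can introduce an activity, which is then wrongly deducted. Uncoated rings resemble the anchorless sensor: stripping away the sensitizer exposes acrylic that removes cells, probably by adhesion, so killing would be understated.

Choose the wrapped coated rings. This coating can nearly eliminate the bare polymer's loss, although its hydrophobicity suggests the opposite. Subtract the coated dark log reduction from the coated lit one, using triplicates. Run uncoated rings lit and dark as well, and deduct only their excess loss under illumination, which measures damage from light or heat.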